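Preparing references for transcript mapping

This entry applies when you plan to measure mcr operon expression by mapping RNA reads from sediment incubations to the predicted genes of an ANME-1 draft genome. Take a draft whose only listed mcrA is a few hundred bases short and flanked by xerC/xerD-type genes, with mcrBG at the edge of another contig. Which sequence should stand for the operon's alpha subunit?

1. Align the raw DNA between mcrBG and the contig edge to a complete mcrA. Several ANME-1 drafts like this hold an unlisted fragment there, which a predicted-gene reference omits.
2. Place any hit and the short gene on that alignment. Overlapping pieces with different neighbors likely represent separate loci, whereas complementary pieces at contig ends fit one gene.
3. If they overlap, include both in the reference, since operon reads can otherwise be credited to the short gene. Measure the operon's mcrA using only reads unique to the fragment.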